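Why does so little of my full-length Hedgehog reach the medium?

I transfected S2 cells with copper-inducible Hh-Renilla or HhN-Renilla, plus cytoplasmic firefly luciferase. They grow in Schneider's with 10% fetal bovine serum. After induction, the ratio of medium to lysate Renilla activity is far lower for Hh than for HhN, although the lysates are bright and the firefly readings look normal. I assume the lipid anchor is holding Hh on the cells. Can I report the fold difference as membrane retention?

Best answer: First repeat the experiment with added cholesterol. Hh consumes cholesterol when it cleaves itself, S2 cells cannot make sterols, and serum may not supply enough for an overexpressed construct. Uncleaved precursor stays mostly in the endoplasmic reticulum, where it adds to your lysate reading. Some of your "retained" protein may never have received an anchor.

1. Once transfection is complete, add water-dispersible cholesterol to your complete medium at the supplier's 1× strength, which is 4 µL per mL of a 250× stock. Treat both constructs, and include it at every medium change.

2. After five days, induce for 36 hours in fresh medium containing 1× cholesterol and 100 µM copper sulfate. For a shorter experiment, start supplementing before transfection.

3. On the first run, try 0, 0.5×, 1× and 2×. Include carrier alone if you can get it, since cyclodextrin, for example, could alter release.

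4. Blot lysates for the signalling domain. The precursor fusion runs near 80 kDa and the product near 56 kDa. Calculate f = processed/(processed + precursor), and keep the lowest dose at which f levels off and the cells and firefly signal remain healthy.

5. Calculate R = medium activity/lysate activity. If cholesterol was limiting, f and R will rise for Hh, with no rise in R for HhN.

6. Report the dose, f and R together. R/f estimates release relative to mature cellular protein, provided both forms are equally luminescent and only the processed form leaves. With half the lysate protein uncleaved, raw R is about twofold too low.

Even then, avoid calling the remaining gap anchor strength. HhN traffics differently, accumulating in the endoplasmic reticulum and Golgi, so it is not a freely secreted reference.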